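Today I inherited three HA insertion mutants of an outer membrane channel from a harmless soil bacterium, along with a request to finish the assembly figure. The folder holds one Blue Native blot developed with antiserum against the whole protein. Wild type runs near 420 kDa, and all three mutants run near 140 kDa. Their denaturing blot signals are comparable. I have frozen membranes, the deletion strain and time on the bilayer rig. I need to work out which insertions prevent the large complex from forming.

I am tempted to score all three alike, but this blot only tells me where antiserum bound. A working complex with altered or covered epitopes could give the same picture as a broken one.

I'll check membrane delivery and solubility first, since protein left in the pellet never enters the gel. Then each extract goes onto paired native blots, one for antiserum and one for anti-HA. I need wild-type and deletion lanes, plus a functional variant with HA elsewhere. Our usual western dilution may be much too weak, so I'll titrate both antibodies and take several exposures.

Anti-HA could miss the complex as well, so every mutant gets functional tests. I'll collect at least 100 insertions from three or more bilayers, look for the wild-type conductance class against a deletion control, and test complementation.

A specific 420 kDa band on either blot will mean some assembly. Only small forms on both, with correspondingly altered function, will mean impaired assembly or stability. Normal channels without the band leave the question open, and a partial defect remains possible.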